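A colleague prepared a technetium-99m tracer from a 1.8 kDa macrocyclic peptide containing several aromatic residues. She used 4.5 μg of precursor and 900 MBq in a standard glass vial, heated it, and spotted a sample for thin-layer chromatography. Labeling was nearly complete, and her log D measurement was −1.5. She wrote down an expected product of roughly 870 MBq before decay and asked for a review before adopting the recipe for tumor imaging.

The 870 MBq assumes that everything labeled will leave the vial, which chromatography cannot show. With so little peptide, aromatic regions can hold more than four fifths of the product on untreated glass, despite the negative log D. She should provisionally expect under 180 MBq. A correction from generic surface binding capacities could miss half the loss or more.

I recommend the following work before she adopts the recipe.

1. Move to silanized glass and try 4.5, 15 and 30 μg, keeping the intended volume and heating. Run her original vial alongside. Surface and peptide mass are the changes that matter most.

2. Withdraw each reaction, then assay the liquid and the emptied vial. Divide decay-corrected withdrawn activity by starting activity to obtain recovery.

3. Calculate molar activity in GBq/μmol as MBq divided by nmol, where nmol = 1000 × μg / molecular weight. For her peptide, 15 μg is 8.3 nmol, so 900 MBq gives 108 GBq/μmol. On days when she needs little, she should draw from a full batch.

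4. Compare biodistribution across molar activities, recording the peptide mass each mouse receives. She should do this before considering HPLC removal of unlabeled peptide. Modest carrier probably occupies sites outside the tumor, and either stripping it out or adding a large excess can cost about half the tumor uptake.

5. Select a mass that recovers reproducibly within the useful range and repeat at full activity. Report usable activity as starting activity × recovery × radiochemical purity × decay factor.

The size of the loss rests on little evidence, and the best molar activity depends on the tracer and model. Nor is it established how much silanization and carrier each restore, so she should not assume full recovery. If her original vial turns out to release nearly everything, she can keep it.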